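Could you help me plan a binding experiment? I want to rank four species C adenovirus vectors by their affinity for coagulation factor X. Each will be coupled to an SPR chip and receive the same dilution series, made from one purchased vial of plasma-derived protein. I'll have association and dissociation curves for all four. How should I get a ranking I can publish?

Test the vial first. Such preparations can interfere with SPR on some adenovirus types, so sharing one doesn't ensure a fair ranking. Contaminating factor Xa may be why. Give half the protein 125 µM GGACK, an Xa inhibitor, for 30 minutes on ice, and mock-treat the rest. Dialyze separately, remeasure concentrations, and compare repeat injections on fresh surfaces of every vector, since the treatment isn't proven. Rank the vectors whose curves are steady and agree between halves. If only the treated half behaves, use it throughout. Otherwise, hold back the affected affinities.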